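"Display barely increased," an immunologist might wrongly decide after dividing a protein fragment's surface signal by the total of the MHC variant that carries it. Rapidly degrading the source protein can raise that total too, probably because the carriers were waiting for cargo. Whenever an intervention boosts the quantity underneath a fraction, the fraction reads too low.

**Exercise**

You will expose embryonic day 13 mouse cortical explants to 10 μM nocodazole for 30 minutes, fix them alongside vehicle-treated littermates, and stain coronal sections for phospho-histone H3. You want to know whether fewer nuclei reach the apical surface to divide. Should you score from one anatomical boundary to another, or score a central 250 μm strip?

**Solution**

Match mitoses to the fragment and apical length to the carrier total. Nocodazole can make the wall thinner and its apical surface 20–30% longer. A fixed strip then samples fewer progenitors and shows about 20% fewer mitoses, even if migration is normal.

Score between boundaries, which follows the same stretch of tissue as it lengthens. Expansion may not occur everywhere, as labs' findings conflict, so test for it: trace the curved surface between your boundaries and calculate s = treated length / control length. Multiply any treated density by s before attributing a difference to migration or mitosis, and report raw density, s and corrected density together.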